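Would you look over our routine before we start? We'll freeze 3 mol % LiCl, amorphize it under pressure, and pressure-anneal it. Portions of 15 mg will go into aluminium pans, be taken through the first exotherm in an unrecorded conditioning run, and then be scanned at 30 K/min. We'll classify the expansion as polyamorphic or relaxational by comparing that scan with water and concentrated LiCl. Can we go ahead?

Your classification depends entirely on what is left after the change. When different routes lead to products that behave alike, examining the product can't tell you which route was taken. The distinguishing evidence may exist only in the starting material.

Here the conditioning run erases that evidence. Frozen, pressure-amorphized LiCl above about 0.5 mol % can show a rescan glass transition near 140 K, growing with salt content, while keeping its polyamorphic signatures to roughly 10 mol %. You could therefore match the concentrated reference and wrongly declare relaxation. Adding the exotherm wouldn't rescue you, since relaxing glasses can also release heat there, probably because that is where they become mobile. Rescan behavior is inconsistent between labs, so verify it for your preparation.

Please record the first heating and magnify it. Stop just past the exotherm, before crystallization, anneal near 128 K for 30 minutes, then cool and rescan. A glass transition near 120 K, followed by a spike and the exotherm, supports polyamorphism even with a large 140 K step afterwards. Infer relaxation only if the lower transition is missing and both scans share one large step. Finally, take diffraction patterns about every 2 K on a fresh portion, and assign the mechanism when the two methods agree.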